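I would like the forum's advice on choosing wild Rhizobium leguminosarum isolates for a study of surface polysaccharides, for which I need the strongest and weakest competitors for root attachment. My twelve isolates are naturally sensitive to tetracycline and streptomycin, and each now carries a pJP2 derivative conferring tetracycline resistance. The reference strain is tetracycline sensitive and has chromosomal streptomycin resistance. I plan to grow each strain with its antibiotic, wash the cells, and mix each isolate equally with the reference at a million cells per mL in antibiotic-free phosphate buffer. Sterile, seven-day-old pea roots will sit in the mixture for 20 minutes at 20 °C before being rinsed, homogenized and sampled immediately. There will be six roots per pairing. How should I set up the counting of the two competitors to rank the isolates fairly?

Your markers suggest plating each homogenate separately on tetracycline and streptomycin, so the question is whether anything would distort those counts differently among isolates.

Plasmid loss would make an isolate look weak, but pJP2 carries a stabilization system, you grow the cells under selection, and 20 minutes in buffer allows essentially no division. That short exposure also prevents growth differences from masquerading as attachment. Plasmid transfer to the reference is implausible on a meaningful scale, since pJP2 is not self-transmissible and contact is brief.

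Cross-counting is dealt with by the sensitivities you describe, and spontaneous resistant mutants should be far too rare to matter. Washing and dilution minimize antibiotic carryover, while sterile roots remove other colony formers. Any burden from the reference's marker is shared by every pairing, so it should not reorder the isolates.

Differences in polysaccharide could affect how many viable cells a given optical density represents, and isolates may plate with different efficiencies on tetracycline. Counting the starting mixture on the same plates corrects both, insofar as they apply equally before and after attachment. Clumping on roots could lower colony counts, but you already homogenize, and nothing described suggests a large residual effect.

I would use ordinary selective plating. Spread serial dilutions of each starting mixture and each root homogenate on TY with tetracycline for the isolate and TY with streptomycin for the reference. Incubate at 28 °C until counts stop increasing, using plates with roughly 30 to 300 colonies where possible.

For each root, divide the recovered isolate-to-reference ratio by the starting ratio and take the logarithm. Rank isolates by the mean across their six roots, with confidence intervals. Because both competitors share a root, its size and overall recovery largely cancel.

I am fairly confident this will separate your strongest and weakest competitors for early attachment, although neighbors in the middle of the ranking may be indistinguishable.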